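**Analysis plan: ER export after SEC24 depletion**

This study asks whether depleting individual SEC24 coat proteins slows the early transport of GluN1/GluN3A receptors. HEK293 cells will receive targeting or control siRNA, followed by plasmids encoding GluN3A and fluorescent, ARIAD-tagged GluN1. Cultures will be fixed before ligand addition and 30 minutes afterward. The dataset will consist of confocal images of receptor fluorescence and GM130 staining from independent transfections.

Golgi signal arises when released receptors enter the compartment faster than they leave. GluN1/GluN2A can reach the surface without such a buildup and then requires surface staining at 60 minutes. Our cargo is GluN1/GluN3A, which does concentrate there, so colocalization will be the primary outcome. We will compute each cell's ratio of mean receptor intensity inside to outside the GM130 mask and compare the 30-minute increase across siRNAs. Because results differ between laboratories, we will first verify an increase in control-siRNA cells.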